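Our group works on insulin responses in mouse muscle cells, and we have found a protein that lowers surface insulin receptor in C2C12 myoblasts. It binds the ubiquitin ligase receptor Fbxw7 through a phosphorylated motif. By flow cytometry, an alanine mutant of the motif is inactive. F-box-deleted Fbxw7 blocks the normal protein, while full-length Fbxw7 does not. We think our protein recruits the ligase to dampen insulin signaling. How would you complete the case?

The decisive experiment is to compare your protein with its alanine mutant in cells that have no Fbxw7. At present you know that the motif matters. Altering it and covering it with a fragment can each displace every partner that binds there, so neither identifies the relevant one. Full-length Fbxw7 could be harmless just because it spends less time bound.

1. Begin with at least two independent siRNAs covering all Fbxw7 isoforms, and measure how much protein is left. These isoforms come from one gene, so you avoid the two-paralog problem of β-TrCP.
2. Follow turnover of an established substrate, such as cyclin E, in the same cultures. If it continues, depletion may be inadequate.
3. Under each treatment, divide fluorescence with your protein by fluorescence without it. This separates its effect from changes caused by Fbxw7 loss itself.
4. Place each ratio between two landmarks. The control-siRNA ratio represents full activity, and one represents none.
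5. Assay insulin signaling and total receptor as well, keeping the three readouts apart. A receptor spared from destruction may still leave the surface.
6. Disrupt an exon shared by all isoforms, then restore Fbxw7, trying isoforms individually. Test vector, normal protein and mutant in each background.

Conclude that the motif acts through the ligase in these myoblasts if the normal protein loses its advantage over the mutant after knockout and regains it on restoration. An advantage retained in verified knockout cells points to another function of the motif.

The siRNAs alone say less. Loss of activity supports dependence, which a resistant Fbxw7 construct should confirm. Continued activity should be described as persisting after knockdown, with its size. Residual ligase might suffice for your protein even when cyclin E turnover fails.

This advice rests on one β-TrCP-binding protein, HIV-1 Vpu, and reports on it are inconsistent. Treat either outcome as possible until you have tested your myoblasts.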